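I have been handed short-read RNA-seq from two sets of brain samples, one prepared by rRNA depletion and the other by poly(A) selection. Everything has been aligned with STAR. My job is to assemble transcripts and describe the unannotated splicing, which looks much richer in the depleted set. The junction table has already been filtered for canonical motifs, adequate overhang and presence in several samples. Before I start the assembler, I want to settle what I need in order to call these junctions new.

Those filters leave one question open: could the read have come from unspliced RNA? A read from a repeat may differ from the reference through polymorphism, editing or error, and STAR or HISAT2 can score it better by splitting it between neighboring copies. That invented intron can have a canonical motif and a long overhang, and it can recur in every sample. Depleted libraries retain repeat-rich intronic RNA, so in brain I should expect a five- to eightfold larger share of their spliced alignments to be affected.

So I will run EASTR on each sample before assembly. If I have to implement it, these are the steps.

1. I extract 100-base windows centered on both splice sites.
2. I align them to each other in minimap2 with k-mer length 3, minimizer window 2, chaining score 25, match 3, mismatch penalty 4, gap opening 12/32 and extension 2/1. Junctions without an alignment stay.
3. I take the central 30 bases of each aligned segment, plus a hybrid joining the 15 exonic bases on either side of the junction, and count their end-to-end genomic hits with Bowtie2.
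4. Similarity is two-anchored if it extends at least seven bases on both sides of both sites, with starts offset by under 14 bases. I flag these junctions if both segments map repeatedly or the hybrid maps contiguously.
5. Among the others, I keep likely duplicated exons, with offsets of at least 43 bases and no hybrid hit. I flag the rest only if both segments have roughly ten or more hits.
6. I remove alignments supporting flagged junctions and screen the guide annotation too.

Removals should be overwhelmingly unannotated and score poorly in SpliceAI. I will compare assemblies before and after, inspecting losses in tandem gene families. Then I will report each set's flagged fraction and recount distinct junctions. Only the remaining excess deserves a biological explanation, and since the screen has little experimental validation, even survivors are unproven.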